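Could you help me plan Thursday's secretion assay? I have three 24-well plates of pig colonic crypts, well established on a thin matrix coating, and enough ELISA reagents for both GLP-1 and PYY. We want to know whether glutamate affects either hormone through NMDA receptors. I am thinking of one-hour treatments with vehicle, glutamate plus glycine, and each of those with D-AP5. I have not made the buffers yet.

Make your wash and treatment buffers with 1.2 mM Mg²⁺. Dropping it to unblock the receptors is tempting, and works for handling GLUTag cells, but crypts can peel away rapidly even in calcium-containing saline.

That caution rests on sparse evidence, so use one plate to check before Thursday. Compare 1.2, 0.6, 0.3 and 0.1 mM through every wash and the full hour, with before-and-after counts of fixed fields. Go lower on the remaining plates only if retention, LDH leakage, and basal and forskolin/IBMX-stimulated release match the 1.2 mM wells. Confirm attachment again at harvest.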